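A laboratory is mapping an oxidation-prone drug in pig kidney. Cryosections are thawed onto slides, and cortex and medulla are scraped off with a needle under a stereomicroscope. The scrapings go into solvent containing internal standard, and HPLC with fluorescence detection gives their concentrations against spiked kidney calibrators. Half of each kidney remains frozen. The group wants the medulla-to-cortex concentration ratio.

Start with a tissue at concentration C. A fraction s of its drug survives on the slide, and a fraction e of that is released into solvent. The scraping therefore reads S = s × e × C. Spiked standards never sit on the slide or need releasing from intact tissue, so calibration leaves both fractions in place.

Writing f = s × e gives:

S(medulla) / S(cortex) = [C(medulla) / C(cortex)] × [f(medulla) / f(cortex)].

The last term cancels only when both tissues lose the same proportion. Otherwise, the richer region can appear to be the poorer one, however many pigs are sampled.

Separating f from C requires a second measurement. Cut cortex and medulla from the same kidneys, homogenize them promptly in the cold, and measure their concentrations H. Taking H as the reference for C gives f = exp(mean of ln(S/H)) across animals, separately for each tissue. Multiply the raw ratio by f(cortex) / f(medulla), and resample whole animals through the calculation for an interval.

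Homogenates are imperfect too, so f is a relative recovery. Its size must be measured for this drug and handling.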